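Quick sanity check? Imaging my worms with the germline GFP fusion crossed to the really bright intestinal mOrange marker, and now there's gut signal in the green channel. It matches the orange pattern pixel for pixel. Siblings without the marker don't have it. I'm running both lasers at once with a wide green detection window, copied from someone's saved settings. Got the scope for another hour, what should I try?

That's almost certainly mOrange bleeding into your green channel. Its emission starts at around 540 nm, so a wide window collects plenty from a bright marker, and the clean siblings argue against gut autofluorescence.

Narrow the green window to about 500 to 530 nm and switch to sequential scanning, with 488 nm alone for GFP and 543 or 561 nm alone for mOrange, collected at about 570 to 620 nm. You need both changes because 488 also excites mOrange somewhat. Switch between lines if the worms twitch, and keep the windows fixed between tracks so that switching stays fast. Turn the orange laser down until nothing saturates.

To check, stay on one worm and turn the orange laser off. Whatever disappears from the green channel will be fixed by sequential scanning, and the remainder should shrink as you narrow the window. Then image a sibling without the marker at the same settings to confirm that the germline is still bright enough. If you have marker-only worms handy, image those too, since they show exactly how much crosstalk remains.

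If some gut signal persists, try 500 to 515 nm and recover signal with line averaging. Very abundant orange protein can also give a little true green emission from immature chromophore, which a narrower window won't remove. In that case, image the gonad arm nearest the coverslip where it lies clear of the gut, with the pinhole at 1 Airy unit. The fallback is linear unmixing, so collect unsaturated single-color references at identical settings before you leave, or simply use the marker-free siblings for GFP measurements.

Spend ten minutes on settings and ten on controls, leaving the rest for real images. Save the configuration under your own name, and retake any earlier images you meant to quantify.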